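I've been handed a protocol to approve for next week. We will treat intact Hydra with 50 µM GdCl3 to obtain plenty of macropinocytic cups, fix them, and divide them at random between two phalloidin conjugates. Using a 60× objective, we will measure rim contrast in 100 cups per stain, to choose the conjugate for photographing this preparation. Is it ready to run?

We're enriching an early sign of a process, and such signs can be plentiful while the end product is scarce. Edited cells, for instance, can glow with an independently driven reporter while making almost none of the intended protein. Likewise, gadolinium gives intact Hydra many more cups without detectably more filled macropinosomes, so anyone counting on extra vesicles would come up short.

To hurt us, though, that gap would have to lie between what we count and what we conclude. Our conclusion is about how clearly a stain outlines cups in this preparation. Even if the extra cups would never have closed, both stains get the same kind of cup, and their ranking stands.

I'll approve it as written. We'll use gadolinium for the enrichment it does provide, measure the rims, and choose the clearer conjugate.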